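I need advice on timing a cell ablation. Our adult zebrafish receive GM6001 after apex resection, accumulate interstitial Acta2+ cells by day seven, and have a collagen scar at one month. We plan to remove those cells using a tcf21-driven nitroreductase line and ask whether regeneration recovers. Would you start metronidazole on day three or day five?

Check that your driver reaches those cells before choosing a day. The extra Acta2+ cells under GM6001 lack a col1a2 fibroblast reporter, so you might destroy fibroblasts and epicardium while sparing your target. That evidence covers one reporter during the first week, so test your own line.

Stain tcf21 reporter hearts for Acta2, nuclei and an endothelial marker. Include uninjured fish and both drug and vehicle groups at days three and seven. Confirm staining in vascular smooth muscle, exclude vessel-associated Acta2+ cells, and record both signals in around 650 cells per heart. Then calculate double-positive cells divided by total Acta2+ cells.

If the fraction is near zero, as expected, and a second fibroblast marker agrees, this ablation cannot directly remove your target. Do not call that population "myofibroblast-like".

You could still ask whether tcf21+ cells contribute to scarring. Time that experiment by fibroblast abundance and postnb and fn1a/b induction, because these fibroblasts activate without detectably raising acta2.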